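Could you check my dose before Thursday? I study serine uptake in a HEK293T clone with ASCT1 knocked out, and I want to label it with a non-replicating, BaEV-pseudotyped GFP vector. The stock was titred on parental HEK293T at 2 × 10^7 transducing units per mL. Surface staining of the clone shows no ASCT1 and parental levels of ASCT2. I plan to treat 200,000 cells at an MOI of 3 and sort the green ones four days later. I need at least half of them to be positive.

Your dose is reasonable. A BaEV titre misleads when human cells lack ASCT2 and depend on ASCT1, which supports fusion well but can admit vector a thousandfold less efficiently. That situation calls for measuring transduction on the target or changing envelope. Your clone has normal ASCT2, the receptor that your titre mostly reflects, so losing ASCT1 should matter little.

Go ahead as planned. You need 200,000 × 3 = 600,000 transducing units, which is 30 µL of stock. Expect most cells to turn green, and set your sorting gate with untreated cells.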